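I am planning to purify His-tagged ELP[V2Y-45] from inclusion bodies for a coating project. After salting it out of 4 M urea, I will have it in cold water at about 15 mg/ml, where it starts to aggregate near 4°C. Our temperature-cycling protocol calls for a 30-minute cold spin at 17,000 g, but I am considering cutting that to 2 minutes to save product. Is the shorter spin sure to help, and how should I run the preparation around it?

Cut the cold spin to 2 minutes at 4°C and 17,000 g, in a rotor you have chilled beforehand. Yes, this is an established improvement for your construct under these conditions. A 30-minute spin can discard about a third of the protein, and the short spin can halve that loss. Some product still pellets, and the exact saving may differ in your centrifuge.

The transition spans a temperature range, so most of the protein can stay in the supernatant even where aggregation is beginning. Losses grow with spin time. Early aggregates may be responsible, although the growth may come mainly from the centrifuge warming the sample. A brief, well-chilled spin addresses both possibilities.

Run the preparation as follows.

1. Precipitate the protein from the urea with 0.4 M ammonium sulfate, and spin for 20 minutes at 25°C and 17,000 g.
2. Resuspend the pellet in 4°C water, using 7.5 ml per gram.
3. Do the 2-minute cold spin, transfer the supernatant promptly and save the pellet.
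4. Leave the supernatant at room temperature for 30 minutes. Spin for 20 minutes at 25°C and 17,000 g, and collect the pellet. Do not shorten this spin, because here you want the product to sediment.

Whether the brief cold spin costs purity is not established, so check on your first batch. Spin matched aliquots for 2 and 30 minutes, take their temperatures straight afterward, and run volume-matched pellets and supernatants on a gel. Improve the cooling if the samples warmed. If both pellets hold similar, substantial amounts of ELP, try extracting them again with cold water.

Adopt 2 minutes if the gel shows acceptable purity, and otherwise lengthen the spin only as far as purity requires.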